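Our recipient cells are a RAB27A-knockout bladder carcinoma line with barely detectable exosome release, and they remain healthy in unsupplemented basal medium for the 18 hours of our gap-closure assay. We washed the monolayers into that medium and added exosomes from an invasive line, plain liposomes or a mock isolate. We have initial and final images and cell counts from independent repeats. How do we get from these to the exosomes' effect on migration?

Start with what closes the gap. Cells have some basal movement, to which the medium, their own vesicles and the added material can each contribute. When the medium and their own vesicles already push movement to its limit, an addition may be invisible, and one would reduce secretion with GW4869 and test for rescue. These recipients release almost no exosomes and receive no growth supplements, so that reason is absent and the direct comparison is appropriate.

If the open area is G₀ initially and G₁₈ at the end, the area covered is G₀ − G₁₈. For gaps of similar starting width, fractional closure is F = (G₀ − G₁₈)/G₀.

Basal movement and handling are shared between treatments, so subtraction removes them. The effect is Δ = mean F with exosomes − mean F with liposomes. Calculate Δ within each repeat, then report its mean and confidence interval across repeats.

Repeat the subtraction against the mock isolate to check for material carried through purification, and use the counts to assess proliferation. A positive Δ that survives both checks indicates that the preparation promotes migration in this knockout line.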